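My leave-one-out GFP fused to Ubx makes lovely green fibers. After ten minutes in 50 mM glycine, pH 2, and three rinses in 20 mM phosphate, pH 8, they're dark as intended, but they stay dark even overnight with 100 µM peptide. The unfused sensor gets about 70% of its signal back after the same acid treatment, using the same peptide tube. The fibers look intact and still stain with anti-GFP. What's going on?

Most likely the stripped GFP is sticking to Ubx itself. Its homeodomain is strongly positive, and negative residues around the empty pocket probably bind it as the pH rises, blocking the peptide. Your 20 mM phosphate does little to screen that attraction. Your soluble control clears the peptide and shows that the chromophore tolerates acid, while the antibody shows only that the protein is still there, folded or not.

Put 1 to 1.25 M NaCl in both the acid and the rinses, then add peptide in 100 mM phosphate, pH 8, with 0.5 M NaCl. During stripping and refolding, 0.5 M is generally too little, while around 1.5 M can leave high background, perhaps by trapping old peptide. The other candidate is that neighboring GFPs aggregate with each other, since they're packed far more tightly than in solution. Having peptide present as the pH rises should help folding win that race.

To tell these apart and find your construct's salt window, strip and neutralize fresh fibers with 0, 0.5, 0.75, 1, 1.25 or 1.5 M NaCl in both steps. For each, add 100 µM peptide either during neutralization or an hour later, and include a no-peptide control. Check that the final solutions are really at pH 8, then image at one hour and overnight. Rescue by salt points to charge, while rescue only by early peptide suggests that the empty sensor misfolds or aggregates. Choose the salt giving the best ratio of signal with peptide to signal without. Do a couple of acid rinses before neutralizing, so the old peptide can't rebind and pass for recovery.

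Your dark fibers may be salvageable. Try stripping and refolding them again in high salt, then adding peptide. If that fails, give a spare one ten minutes in 6 M guanidine, check that it holds together, and step the denaturant down in buffer containing high salt, peptide and 0.4 M arginine.

If only early peptide works, you can still use the fibers by neutralizing directly into the sample. If nothing does, make fibers with roughly one part fusion to five or ten parts plain Ubx to space out the sensors, which costs some brightness. A longer, flexible linker would be my next change, and a gentler strip at pH 3 to 3.5 is worth testing while you clone it.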